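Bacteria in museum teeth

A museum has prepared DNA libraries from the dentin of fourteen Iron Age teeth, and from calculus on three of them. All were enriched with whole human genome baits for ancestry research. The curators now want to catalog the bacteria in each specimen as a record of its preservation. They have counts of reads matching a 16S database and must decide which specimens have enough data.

Bacterial reads come from DNA carried through capture alongside the human target. Afterward, fewer apparent 16S reads may be assigned to operational taxonomic units, so raw counts overpromise. Multiply each count by the assignment rate of comparable shotgun libraries, then by 0.5 for calculus or 0.15–0.3 for dentin. Apply the discount even when the 16S proportion holds, human content stays below 1%, and human fragments lengthen. Calculus should keep similar phylum proportions, while dentin may leave too little to profile. These factors are provisional, so check them against uncaptured aliquots.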